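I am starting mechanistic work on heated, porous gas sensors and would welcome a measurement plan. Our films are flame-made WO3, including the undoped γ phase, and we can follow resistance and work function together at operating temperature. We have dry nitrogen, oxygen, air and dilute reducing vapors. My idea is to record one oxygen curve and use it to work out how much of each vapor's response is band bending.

Design the work so that it succeeds even without that curve. Undoped γ-WO3 made this way can show a non-monotonic link between resistance and work function as dry oxygen varies. Dipoles from molecular oxygen are a tentative explanation. A calibration drawn through such data would make your conclusions depend on which points you included.

First, confirm that the setup gives classical behavior with SnO2.

Second, treat oxygen as a qualifying test for every phase and composition. A film passes when R and φ both grow reversibly with oxygen and ln R varies linearly with φ. Report failures as unfitted data.

Third, and most importantly, step each vapor from below 1 ppm to tens of ppm in dry air at fixed oxygen. Fit each series independently to ln(R/R_air) = Δφ/(mkT). A film that failed above can still give a line here, and that slope should lead your interpretation. Values of m near one are compatible with depletion control, while much lower values call for noise checks and spectroscopy.

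Finally, evaluate Δχ = Δφ − m_ref·kT·ln(R/R_air) across plausible reference slopes. Narrow it to one number only with an independently validated slope and an unchanged bulk.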